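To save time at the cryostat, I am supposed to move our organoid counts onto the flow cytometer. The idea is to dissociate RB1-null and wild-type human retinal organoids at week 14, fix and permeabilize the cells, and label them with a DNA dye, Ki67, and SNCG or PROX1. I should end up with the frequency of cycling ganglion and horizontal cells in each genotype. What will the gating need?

A quadrant plot of SNCG against Ki67 won't give me ganglion cells. Cycling cone precursors in RB1-null organoids express SNCG, and PROX1 too, so they will land in my neuronal gates. The plot would suggest multiplying neurons, although their share drops in single-cell sequencing.

Each tube therefore needs a cone antibody. A parallel tube would say nothing about the individual events I'm counting. I'll begin with RXRγ and, as this is an untested way to correct counts, see whether it stains the tumor-like population while sparing wild-type ganglion and horizontal cells. Failing that, I'll try CRX or OTX2.

I'll gate singlets first, since a cone stuck to a neuron would look like co-expression, and set boundaries with fluorescence-minus-one controls. Then I'll split each lineage gate by cone signal and read Ki67 on both sides. An extra panel with VSX2 will flag likely progenitors, and counting beads will help me estimate numbers per organoid.

My template will export cone-negative events as candidate neurons and cone-positive events as a separate population.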